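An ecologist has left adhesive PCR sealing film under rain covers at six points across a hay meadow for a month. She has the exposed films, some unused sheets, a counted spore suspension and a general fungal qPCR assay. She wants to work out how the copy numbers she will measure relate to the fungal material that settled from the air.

The spores are stuck to glue, so any separation adds a recovery term. For N deposited copies and extraction yield y, free spores give Ny.

Soaking in ethanol or acetone and extracting the evaporated residue gives Ny × r × t × p, where the fractions represent release, transfer and purification despite dissolved glue. Their product can approach zero, although which factor fails is unknown.

Therefore, bead-beat the loosely folded film itself in lysis buffer, skipping separation. Provided the adhesive stays intact, expect roughly Ny. Evidence is limited, so confirm that spiked film matches directly pipetted spores.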